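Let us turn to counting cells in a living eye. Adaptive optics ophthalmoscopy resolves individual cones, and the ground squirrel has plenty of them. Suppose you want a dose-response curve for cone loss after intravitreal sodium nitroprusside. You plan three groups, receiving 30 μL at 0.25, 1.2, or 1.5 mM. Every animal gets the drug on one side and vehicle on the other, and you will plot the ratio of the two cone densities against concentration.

Now, what is in the denominator of that ratio? It is a retina belonging to an animal that received nitroprusside. At damaging doses, that retina can be injured too, and a sharper camera does nothing about it. Imagine that one eye keeps 60 percent of its cones and the other keeps 75 percent. Your ratio is 0.8, so you announce half the true loss. Worse, the lowest dose is likely to spare both eyes, so the error falls at the top of the curve and may create a false plateau.

So first, and above all, add a fourth group that gets vehicle on both sides. Assign animals at random, balance age and season, and allow for some that will not respond.

Second, image every eye before injection, and return on days 1, 3, 7, 14, and 21. Read lasting loss from two weeks onward, because the tissue is distorted before then.

Third, revisit several registered locations. The damage comes in patches and your field is tiny, so collect optical coherence tomography volumes too, for thickness, outer band integrity, and lesion extent.

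Fourth, take one minus each eye's later density over its own starting density. Average that across the drug-injected eyes at each dose, and subtract the average for your fourth group, with each squirrel contributing one value. That is what you plot.

Fifth, draw another curve in exactly the same way for the dosed animals' vehicle eyes. Mask your graders, and say how many eyes had lesions at each dose.

I should tell you that the evidence here is slight, rests on tomography, and lacks histological confirmation. We know neither the mechanism nor the typical bias, so you cannot repair the ratio with a constant. Your second curve is how you find out what happened on the other side.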